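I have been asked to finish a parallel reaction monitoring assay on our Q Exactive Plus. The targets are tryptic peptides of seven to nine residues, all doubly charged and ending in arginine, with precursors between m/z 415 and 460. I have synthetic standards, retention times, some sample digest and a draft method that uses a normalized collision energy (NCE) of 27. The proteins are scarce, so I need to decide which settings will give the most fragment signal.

The usual move would be to try a few energies on either side of NCE 27, but that whole search would probably sit too high. For doubly charged ions, direct collision energy (CE) is about NCE × (m/z ÷ 500) × 0.9, or 21 at m/z 430. Peptides like mine usually do best at a direct CE of 10 to 12, about half that. The likely reason is that a short chain with a mobile proton cleaves easily, so surplus energy destroys the fragments I want to measure.

What matters most, then, is where I begin. I will switch to direct CE and inject first at 10, the lowest value the instrument accepts. I will add 2 per injection until the signal has clearly dropped.

For each peptide, I will plot the peak areas of its ten or so strongest fragments against CE, both singly and summed. I should not count on a hill. If a curve only descends, I will record its maximum as lying at the instrument limit, because the true optimum could be lower.

Should I want to explore NCE too, it will need its own series, since the conversion is too approximate to replace a measurement.

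Next I will look at the standards in real digest, where the strongest fragment often has interference. I will choose a clean quantifier, pick the energy again from that ion's curve, and make sure the qualifiers remain strong enough for ion ratios. Finally, I will run my chosen settings and NCE 27 in triplicate to see what I have gained.

The expected range rests on few peptides and one instrument, and an occasional short peptide prefers more energy, so my own curves get the last word. I will not assume it covers any lysine-terminated, modified or triply charged targets added later.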